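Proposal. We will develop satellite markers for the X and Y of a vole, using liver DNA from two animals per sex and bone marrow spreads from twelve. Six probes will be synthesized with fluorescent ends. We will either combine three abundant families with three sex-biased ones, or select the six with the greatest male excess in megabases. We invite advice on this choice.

Review. Subtracting one overall amount from another doesn't reveal where the difference lies. A large, variable background can dominate the remainder, and anything merely relocated cancels out.

With four voles sequenced, polymorphic autosomal arrays could fill your list despite impressive excesses. A family divided equally between the tip of X and the base of Y would be passed over, and you might wrongly report that no marker exists.

I support the first design, since sex bias, whether a difference or a ratio, overlooks useful probes. Let the abundant three span high and moderate abundance, with bias ignored. For the others, require a normalized male/female ratio of at least 2, no female reads, or a ratio below 0.75. Begin with the largest, but don't exclude rare male-biased families, which might prove Y-specific. Verify positions across all twelve animals.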